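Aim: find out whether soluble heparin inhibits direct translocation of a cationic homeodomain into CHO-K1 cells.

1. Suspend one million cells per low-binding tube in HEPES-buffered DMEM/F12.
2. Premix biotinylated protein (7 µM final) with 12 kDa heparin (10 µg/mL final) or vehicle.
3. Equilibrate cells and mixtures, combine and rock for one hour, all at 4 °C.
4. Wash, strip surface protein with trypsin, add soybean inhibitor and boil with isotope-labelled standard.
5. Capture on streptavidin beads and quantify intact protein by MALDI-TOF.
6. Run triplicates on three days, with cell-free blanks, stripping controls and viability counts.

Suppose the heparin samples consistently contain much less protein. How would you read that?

My first question is whether there is enough heparin to matter. At 10 µg/mL and 12 kDa, it is about 0.8 µM, or one chain per eight protein molecules. That looks insufficient until I count charges. Each chain carries roughly seventy negative charges, giving about 60 µM, while a homeodomain with a net charge near plus ten supplies about 70 µM. Since one chain can bind several proteins, a large effect is plausible, particularly if entry depends steeply on free concentration.

Could the difference reflect endocytosis instead? Cells and mixtures are chilled before they meet and held at 4 °C, where vesicular uptake is largely arrested. Any warming during stripping is brief compared with the hour of incubation and follows removal of the free protein, so I would expect little contribution.

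Surface carryover could be more serious. Assuming roughly 100 µL to 1 mL per tube, the input is around one to several nanomoles, whereas cells may take up only picomoles. A tiny surviving fraction could mimic uptake, and heparin would reduce it. However, a lysine- and arginine-rich protein is a good trypsin substrate, only intact protein is counted, and the stripping controls and cell-free blanks test this directly. Viability counts address entry into damaged cells and unequal cell loss.

I also wonder whether heparin could impair capture or ionization. Most is washed away, and the labelled standard enters before capture, so remaining losses should affect both forms similarly. Heparin might hold the protein in complexes outside the cell, but that would be a mechanism of inhibition, which is compatible with the stated aim.

I would go ahead as planned. With clean controls, I would be fairly confident that soluble heparin inhibits direct translocation under these conditions, probably by binding the protein and reducing its availability to the cell surface. The risk that a measurement artefact explains the decrease seems low.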